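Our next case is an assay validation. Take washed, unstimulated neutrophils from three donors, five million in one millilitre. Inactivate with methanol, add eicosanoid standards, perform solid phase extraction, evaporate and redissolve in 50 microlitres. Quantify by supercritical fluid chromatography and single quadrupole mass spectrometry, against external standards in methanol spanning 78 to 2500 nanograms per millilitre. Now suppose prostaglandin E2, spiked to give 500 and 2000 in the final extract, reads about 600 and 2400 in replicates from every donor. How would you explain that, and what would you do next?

We have excesses of 100 and 400 ng/mL, so both readings are 1.2 times the target. Could the neutrophils have supplied that prostaglandin E2? In 50 microlitres, they would need to contribute 5 ng at the low spike and 20 ng at the high one, in every donor. Endogenous production should add the same amount at both levels, yet our two points give an intercept near zero. Unspiked extracts should confirm that it is negligible.

So we need something multiplicative. Evaporation from 50 to about 42 microlitres would do it, although such a uniform loss is less likely with promptly capped vials. Our samples also contain cell and cartridge material that the methanol standards lack, and this can alter ionisation when it co-elutes.

The likeliest explanation is matrix enhancement of ionisation, giving a net bias of about 20%. The enhancement itself could be larger if extraction loses some analyte. Next we'd spike blank extracts after extraction and compare them with methanol standards at identical final volumes, which isolates the matrix effect. Comparing spikes added before and after extraction then gives true recovery. Finally, we'd add deuterated prostaglandin E2 with the methanol, or use matrix-matched calibrators taken through extraction, and recheck accuracy at both levels.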